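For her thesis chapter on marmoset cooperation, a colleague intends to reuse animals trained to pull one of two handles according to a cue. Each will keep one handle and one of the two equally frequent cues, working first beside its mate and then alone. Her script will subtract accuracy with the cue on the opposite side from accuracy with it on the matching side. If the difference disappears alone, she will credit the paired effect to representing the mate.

That subtraction can hide a failed control. Marmosets in manual tasks show constant responding, which gives 50% accuracy on both sides and an automatic zero. Findings differ across labs, so she should tabulate her animals' absolute accuracy and pulls to each cue, expecting pulls to nearly everything. Joystick-trained capuchins show a solo effect after learning to withhold, though that remedy is untested in marmosets. If hers pull indiscriminately, she should try rewarding both correct pulls and correct waits with central cues, retest, and make the social comparison only once solo withholding is selective.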